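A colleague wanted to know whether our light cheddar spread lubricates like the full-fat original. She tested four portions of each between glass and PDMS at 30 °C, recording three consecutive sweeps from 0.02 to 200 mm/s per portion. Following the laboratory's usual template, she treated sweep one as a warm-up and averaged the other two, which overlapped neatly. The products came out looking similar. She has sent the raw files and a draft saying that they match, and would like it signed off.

Before this is approved, she should restore sweep one and use its mean over the four portions as each product's Stribeck curve. That sweep is the nearest she has to a measurement of the spread as sold.

Sliding can apparently coalesce the fat into a film that stays in the contact, making the boundary peak lower and narrower on subsequent passes. A full-fat spread may lose more friction this way than a light one, so a real gap can shrink. The neat overlap offers no reassurance, because an emulsion that has already broken can give very repeatable curves.

The revision should go as follows.

1. Confirm that every portion was freshly loaded, handled and rested alike, and never run in before recording. Repeat any that were not.
2. At each speed, calculate the mean and standard deviation across portions for each sweep number. Use independent batches for the deviation if she has them.
3. Put the first-sweep means in the main figure, and give the second and third their own panels.
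4. Examine each raw first sweep for a local dip. Around 0.3–0.5 mm/s is a place to look, though our rig may differ. Points after a dip may reflect altered spread.
5. Calculate (μ₁ − μ₃)/μ₁ from each portion's first and third peak friction values, since no standard size exists for this loss. A small loss, steady peak width and no dip suggest shear stability.
6. Compare first sweeps at the peak and at speeds fixed before replotting, and note whether the order changes in later sweeps. A gap confined to speeds below 2 mm/s may go unnoticed in eating.
7. Run the same program with a stable Newtonian oil on unused pins. Similar drift would call for conditioning and cleaning the pins, then remeasuring.

Her draft should call coalescence a likely explanation unless microscopy before and after sliding confirms it. Any claim of matching mouthfeel needs a tasting panel.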